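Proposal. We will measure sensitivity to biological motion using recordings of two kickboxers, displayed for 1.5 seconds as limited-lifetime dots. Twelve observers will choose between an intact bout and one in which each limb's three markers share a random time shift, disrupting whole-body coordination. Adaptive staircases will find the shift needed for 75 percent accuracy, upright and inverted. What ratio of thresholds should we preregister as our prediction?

Review. Your manipulation disturbs the arrangement of the pieces but leaves each piece believable. A threshold reflects whatever separates two stimuli, so it can be blind to the loss of a property that both possess.

Here that property is probably looking human. Kickboxers with mistimed but well-formed limbs would retain it, and inversion would erode it in both bouts. Whatever the explanation, this scheme gives a ratio near one. Readers could take that as evidence against biological motion processing even though your observers see the fighters clearly.

To obtain a cost, break the timing inside the limbs. Show three randomly chosen limbs and no head in all figures. For clip duration S and scrambling strength k, draw three offsets between −kS/2 and +kS/2. Assign these to the three joints of each limb, reordering them at random each time, so that all limbs have the same mean offset. Upright observers then need only about half as much scrambling, an advantage that inversion removes.

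Retain your present scheme as a control, with one of those offsets per limb. Preregister an inverted-to-upright ratio near two for within-limb scrambling and near one for the control, with similar inverted thresholds under both.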